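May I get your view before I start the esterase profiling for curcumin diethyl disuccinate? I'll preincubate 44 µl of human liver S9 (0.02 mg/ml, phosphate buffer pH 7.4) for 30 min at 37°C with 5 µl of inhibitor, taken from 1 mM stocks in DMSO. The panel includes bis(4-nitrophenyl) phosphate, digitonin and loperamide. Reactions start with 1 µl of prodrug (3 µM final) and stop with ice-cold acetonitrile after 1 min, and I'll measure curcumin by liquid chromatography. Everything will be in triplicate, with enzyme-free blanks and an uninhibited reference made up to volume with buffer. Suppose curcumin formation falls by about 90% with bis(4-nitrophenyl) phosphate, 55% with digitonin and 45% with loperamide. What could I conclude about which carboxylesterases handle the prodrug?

You could conclude that a serine esterase, probably a carboxylesterase, contributes, but you couldn't assign it to CES1 or CES2. Five microlitres in 50 puts 10% DMSO in the inhibitor tubes, while your reference gets buffer. Half an hour in that much solvent can substantially inhibit esterases, so it could explain much or all of the similar drops with digitonin (CES1) and loperamide (CES2). Enzyme-free blanks won't correct that. Bis(4-nitrophenyl) phosphate leaves roughly fivefold less activity than those two in the same solvent, so its effect looks real, although 90% may overstate it.

I'd use more concentrated stocks, keep DMSO at 1% or less, and match it in the reference.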